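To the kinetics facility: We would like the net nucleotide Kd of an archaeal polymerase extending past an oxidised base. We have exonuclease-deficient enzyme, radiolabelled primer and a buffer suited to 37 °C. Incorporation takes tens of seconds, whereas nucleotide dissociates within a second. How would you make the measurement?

Reply: Getting affinity from rates would mean taking a one-site mechanism on trust, and fitted values quietly compensate for whatever a trusted model gets wrong. Muscle MRI, for instance, returns plausible but undersized fibres when water's assumed mobility is too great. Here, an overlooked accelerating step would raise the rate midpoint and understate affinity.

One polymerase extending a mismatch has a midpoint roughly four to thirteen times its net Kd, despite slow chemistry and hyperbolic rates. A second nucleotide may be responsible. Yours may differ, so we would check. Please supply enzyme with a fingers-domain fluorophore that preserves activity and fidelity, plus dideoxy and normal primers. We will titrate binding on the first, run stopped-flow on both, and fit those data jointly with quench measurements of product.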